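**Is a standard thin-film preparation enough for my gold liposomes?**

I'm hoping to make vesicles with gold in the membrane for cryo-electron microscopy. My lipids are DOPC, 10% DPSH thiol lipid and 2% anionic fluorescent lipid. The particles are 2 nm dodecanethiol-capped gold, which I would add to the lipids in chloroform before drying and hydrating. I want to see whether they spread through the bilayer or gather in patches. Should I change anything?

Your lipids can stay as they are. The case that needs a different recipe is aqueous citrate gold added to finished vesicles. There, a negative membrane like yours repels the negative particles, and roughly 12 nm gold stays free even though thiols are available. The remedy is to make the vesicles positive beforehand, using 25% DOTAP by mass or a temporary drop in pH, with a thiol-free comparison before anyone claims covalent attachment.

Your gold is hydrophobic and is already among the lipids when the bilayer forms. It never has to cross water toward a charged membrane, so the usual procedure applies.

1. Mix the lipids and gold in chloroform in a glass vessel, working in a fume hood. Begin with a low gold loading, because excess particles tend to clump.
2. Set up an identical lipid mixture without gold as an imaging reference.
3. Evaporate both to thin films and remove the remaining solvent under vacuum for several hours.
4. Hydrate in your buffer. DOPC is fluid at room temperature, although gentle warming can help a mixed film disperse.
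5. Sonicate or extrude to reduce vesicle size. If you extrude, inspect the filter for dark material, since retained gold lowers the real loading.
6. Spin briefly at low speed to remove coarse aggregates, and keep the supernatant.
7. Check vesicle size by light scattering, and compare absorbance with the reference to see whether gold remains suspended. Particles this small need not enlarge the vesicles, so an unchanged diameter does not signal failure.
8. Vitrify both samples and image several areas of each grid. Count empty vesicles as well as loaded ones, and record whether the gold is scattered or clustered.

Adding a cationic lipid would only change the membrane you want to examine. Go ahead and dry your gold and lipids together.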